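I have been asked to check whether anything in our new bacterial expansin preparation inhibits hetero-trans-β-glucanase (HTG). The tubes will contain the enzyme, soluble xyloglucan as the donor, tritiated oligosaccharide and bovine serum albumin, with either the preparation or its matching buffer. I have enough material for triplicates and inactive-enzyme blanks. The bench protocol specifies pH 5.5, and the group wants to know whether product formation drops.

Would pH 5.5 hide anything? It would if I were measuring expansin's stimulation of HTG on insoluble cellulose, which is insignificant there and strongest at pH 4.5. But my donor is soluble xyloglucan, so there is no cellulose for expansin to act on and no stimulation to miss. For an inhibition check, the enzyme's optimum suits me. I will keep pH 5.5 and the albumin, stay within the linear range, subtract blanks and divide counts with the preparation by counts with buffer. A ratio reproducibly below 1 will indicate inhibition.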